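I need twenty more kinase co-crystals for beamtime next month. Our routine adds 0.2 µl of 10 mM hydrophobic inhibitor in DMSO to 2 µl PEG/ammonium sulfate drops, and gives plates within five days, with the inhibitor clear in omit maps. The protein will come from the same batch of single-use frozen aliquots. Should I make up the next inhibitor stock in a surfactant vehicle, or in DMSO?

Best answer: Protein batch variation is the usual worry with repeats, but your aliquots take care of that.

You are moving a greasy compound from a strong solvent into salty water, where it can crash out. For this to defeat an experiment, enough must precipitate to stop growth or leave the binding sites empty. That happens with some kinase inhibitors, and a Cremophor EL, ethanol and PEG 400 stock can then rescue crystallization.

Your omit maps settle the matter, though. This inhibitor, at this dose and in these drops, already gives bound crystals, so a new vehicle has nothing to fix. Make the stock at 10 mM in DMSO and add 0.2 µl per drop as usual.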